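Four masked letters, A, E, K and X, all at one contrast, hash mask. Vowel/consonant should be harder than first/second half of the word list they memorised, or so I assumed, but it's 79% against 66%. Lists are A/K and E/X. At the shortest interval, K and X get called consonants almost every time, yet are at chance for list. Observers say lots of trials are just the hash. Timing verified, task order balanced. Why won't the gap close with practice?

The gap probably persists because the hash hides K and X much better than A and E. Observers can then answer "consonant" whenever they see only the hash, and usually be right. That strategy is useless for the lists, which each contain one consonant, and practice can't recover a letter they never saw.

I'd consider these causes, in order:

1. The letters differ in visibility, so vowel/consonant has become a detection task. Adjust contrast or stroke width for each letter to equate present/absent detection, and use masks built from fragments of all four.
2. K and X are visible but confused with each other, since both have diagonals meeting centrally. That hurts only the list task. Choose less similar consonants.
3. The arbitrary lists are harder to remember. This is least likely, but if unmasked list accuracy is below about 95%, train to that criterion.

To separate them, run about 200 trials at the shortest interval, with the four letters and mask-only trials equally often, asking for the letter or "nothing". Calling K and X "nothing" supports the first cause, swapping them supports the second, and accurate naming points to the third. Your existing data should also show good list accuracy for A and E under either of the first two.

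To match the letters, run a present/absent pilot with half the trials mask-only, and compare each letter's d′ at intervals clear of floor and ceiling. Adjust until these are similar, then rerun both tasks with each letter keeping its settings. A gap may remain, since the two judgements can need different features.

If matching proves difficult, use more letters and counterbalance list membership.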